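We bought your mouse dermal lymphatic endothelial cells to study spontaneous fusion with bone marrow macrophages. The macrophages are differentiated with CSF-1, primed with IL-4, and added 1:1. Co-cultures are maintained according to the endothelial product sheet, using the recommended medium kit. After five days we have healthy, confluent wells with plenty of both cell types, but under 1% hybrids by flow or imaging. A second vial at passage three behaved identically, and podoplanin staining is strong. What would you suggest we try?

My first suspect is the medium, since serum can keep these cells healthy while suppressing fusion. Two matching vials with strong podoplanin make faulty endothelial cells unlikely.

Let the co-culture attach overnight in serum, wash three times with DPBS, and switch to low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, without serum or endothelial supplements. Score on days two, three and five against complete medium, replacing some medium if it acidifies. Your primary cells may respond differently or die, and engulfment mimics fusion, so track viability and confirm shared cytoplasm and multiple intact nuclei.

Also check your kit for hydrocortisone or dexamethasone, which can suppress IL-4-driven fusion. Priming may also fade once IL-4 is removed. Test both by comparing complete medium with medium lacking the steroid, each with and without 20 ng/mL mouse IL-4. Keep CSF-1 at 10 to 25 ng/mL in these wells and refresh every two days. Withdraw the steroid a day or two before mixing. If the supplements are premixed, use basal medium with matched serum and separately added endothelial growth supplement for this comparison.

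Include macrophages alone with IL-4, in both their usual medium and the kit medium. Giant cells only in their usual medium implicate the kit, while none in either points to the IL-4, the macrophage preparation or the culture surface.

If macrophages fuse with each other but hybrids stay rare even without serum, add them at 50 to 60% endothelial confluence and try a 3:1 macrophage excess. A brief PEG treatment is useful to confirm that you can detect hybrids.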